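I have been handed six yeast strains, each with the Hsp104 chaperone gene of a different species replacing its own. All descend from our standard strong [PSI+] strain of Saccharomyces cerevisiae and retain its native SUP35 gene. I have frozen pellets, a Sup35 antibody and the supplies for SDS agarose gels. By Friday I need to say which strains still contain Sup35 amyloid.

Could the ordinary reading miss anything here? It can when the aggregating protein is unfamiliar. A divergent prion domain may form polymers that partly withstand boiling, or that stay out of the gel until heated. For such a protein I would run every sample both ways and accept a smear in either lane.

In these strains, though, the foreign protein is the chaperone. What I am blotting is native S. cerevisiae Sup35, inherited from our standard prion strain. Its polymers are well known to enter the gel unheated and dissolve on boiling, so conventional scoring is adequate.

I will clear the lysates gently, incubate them in SDS sample buffer at room temperature, and run one lane per strain. The [PSI+] parent and a cured derivative will be my controls, with a boiled portion of the parent to mark the monomer position. A high-molecular-weight smear will mean that Sup35 polymers remain, and monomer alone will mean that none were detected. If a lane is empty, I will check lysis, loading and transfer before calling it.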